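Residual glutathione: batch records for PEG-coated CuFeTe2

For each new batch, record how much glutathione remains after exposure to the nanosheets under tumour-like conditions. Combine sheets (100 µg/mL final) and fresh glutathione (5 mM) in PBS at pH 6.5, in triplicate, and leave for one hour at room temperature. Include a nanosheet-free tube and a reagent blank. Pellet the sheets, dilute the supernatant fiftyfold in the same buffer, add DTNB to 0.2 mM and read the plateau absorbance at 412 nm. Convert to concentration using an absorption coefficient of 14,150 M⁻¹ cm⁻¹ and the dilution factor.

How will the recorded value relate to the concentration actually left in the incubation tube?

I am converting absorbance with a fixed coefficient, so I need to ask whether the reading conditions match those for which it applies. The value of 14,150 describes the yellow TNB dianion at neutral to mildly alkaline pH, whereas this buffer is at 6.5. Protonation would lower the absorbance and mimic consumption, and a reagent blank would not correct it. However, the TNB thiol has a pKa of about 4.5, so roughly 99% remains ionised. I would need a pH near 5.5 to lose 10%, and fiftyfold dilution into fresh buffer prevents that. The reaction is slower at 6.5, but reading the plateau takes care of it.

Next I check capacity. With no consumption, the diluted sample contains 0.1 mM glutathione, so 0.2 mM DTNB is a twofold excess. That gives an absorbance of about 1.4 over 1 cm, which is readable.

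What does the sample contain that the nanosheet-free tube lacks? Unpelleted sheets could add absorbance, and leached copper could reoxidise TNB, and neither would cancel. Yet even with no pelleting, the cuvette would hold only 2 µg/mL of sheets, contributing roughly a few hundredths of an absorbance unit, and much less after spinning. Complete dissolution would give about 5 µM copper against up to 100 µM TNB, and actual leaching is probably lower. A large error would require sustained catalytic oxidation, which would show as fading instead of a stable plateau.

I therefore expect the recorded value to match the free reduced glutathione left at separation to within roughly a few percent, provided the supernatant is diluted and assayed promptly. No pH correction is needed. Oxidised and sheet-bound glutathione are appropriately excluded, and the nanosheet-free tube, which should read near 5 mM, shows how much loss occurs without the sheets.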